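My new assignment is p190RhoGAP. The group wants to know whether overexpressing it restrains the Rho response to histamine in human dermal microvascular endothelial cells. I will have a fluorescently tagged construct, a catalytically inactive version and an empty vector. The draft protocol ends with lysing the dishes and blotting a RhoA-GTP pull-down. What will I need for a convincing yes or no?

I would struggle to interpret an unchanged blot. Another Rho GTPase-activating protein, DLC1, blocks thrombin-induced Rho activation at the basal membrane when overexpressed in umbilical vein endothelial cells, yet the whole-culture pull-down still reports activation. I'm changing the protein, cells and agonist, so that is only a reason to check.

I'll add the active-Rho sensor dT-2xrGBD at low expression and image tag-positive cells by total internal reflection fluorescence (TIRF). My starting schedule is one frame per 10 seconds, covering 3 minutes before histamine and 12 after. I'll track each footprint, divide by that cell's baseline, and compare constructs at 2 minutes, once I've confirmed that controls respond by then. Vehicle and an inert membrane marker will expose drift and shape changes.

I must also count expressing cells, because dim or negative neighbours could supply the lysate signal. If there are many, I'll sort, then run both assays on matched cultures at the same time after histamine. If the pull-down detects inhibition, I'll use it on enriched cells. If only TIRF does, I'll keep TIRF.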